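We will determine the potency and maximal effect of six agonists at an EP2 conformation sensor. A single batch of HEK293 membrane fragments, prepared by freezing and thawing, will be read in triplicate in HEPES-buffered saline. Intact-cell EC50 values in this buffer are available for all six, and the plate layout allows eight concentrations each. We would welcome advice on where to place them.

The available potencies were obtained before a processing step that changes the receptor's physical setting. Such a step can change binding itself, in which case neither a shared buffer nor an unamplified signal makes the old values transferable.

In this proposal that step is fragmentation. Curves centred on the cellular values could stop short of their plateaus, and a full agonist might be classed as partial.

Prostanoid receptors can bind considerably more weakly in disrupted cells. There is no established mechanism, and agreement between laboratories is incomplete, so the proposal should measure the shift. I would budget for EC50 values 10 to 30 times higher and space the points at half-log intervals from 0.3 to 1,000 times each cellular value, within solubility limits. This reaches about 97% of maximum after a 30-fold shift, yet still brackets an unchanged EC50. Include intact cells in each run, and verify saturation before comparing maxima.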